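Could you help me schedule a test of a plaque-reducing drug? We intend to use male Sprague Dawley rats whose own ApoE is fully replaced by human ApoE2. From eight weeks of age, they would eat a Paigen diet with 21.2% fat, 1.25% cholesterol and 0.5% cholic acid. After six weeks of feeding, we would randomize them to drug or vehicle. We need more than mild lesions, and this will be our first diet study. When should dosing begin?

Leave the date open until you know the rats will reach it. On that recipe, young Sprague Dawley males with only human ApoE2 die within three weeks, well before your randomization. Outcomes vary from lab to lab, so establish survival in your colony.

Give three or four ApoE2 males the diet for at least four weeks, alongside matched males on normal feed. Inspect breathing and activity twice a day under approved humane endpoints, bearing in mind that death can come unannounced. If any rat dies or shows distress, stop the diet, euthanize those at endpoints and necropsy casualties promptly. The first substitute to try is a Western diet without cholic acid or a 15% fat Paigen diet. If all remain healthy, schedule dosing, keeping the monitoring and a normal-diet group.

The scientist wrote back, "What actually kills them? Would knowing change the plan?"

The expert replied, "It takes the diet and the defective ApoE together. Fat is a suspect, but so are cholesterol and cholic acid. The plan holds for all three because it measures survival directly. Pilot whichever recipe you choose before you buy the drug."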